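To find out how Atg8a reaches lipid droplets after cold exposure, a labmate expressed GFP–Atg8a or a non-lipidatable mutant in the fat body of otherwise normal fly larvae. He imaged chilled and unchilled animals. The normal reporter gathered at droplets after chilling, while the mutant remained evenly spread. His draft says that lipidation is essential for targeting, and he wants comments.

Comparing reporters only in normal larvae can overstate dependence, because native lipidated Atg8a may outcompete a mutant that could otherwise bind. Evidence for such masking is limited to one human cell line, so he should check directly. He should express each reporter separately in Atg5-null and control larvae, confirm that the nulls lack lipidated Atg8a, and subtract unchilled from chilled counts for each combination. If both reporters reach droplets in nulls, lipidation is dispensable. If only the normal reporter in controls responds, and nulls still have droplets, his claim is supported.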